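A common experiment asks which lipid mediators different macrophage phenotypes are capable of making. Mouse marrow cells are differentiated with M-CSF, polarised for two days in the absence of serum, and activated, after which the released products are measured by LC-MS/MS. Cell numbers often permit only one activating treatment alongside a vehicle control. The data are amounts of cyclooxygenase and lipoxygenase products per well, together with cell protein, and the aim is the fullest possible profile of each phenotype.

Each measured amount arises when a stimulus frees fatty acids and cellular enzymes oxygenate them. Roughly, amount = baseline + capacity × fraction engaged during the incubation.

When that fraction is small, even a capable pathway can fall below detection. This is the risk with A23187 at 2.5 µM for 15 minutes in these macrophages, despite its effectiveness in human cells. Normalising afterwards cannot restore a missing peak.

It follows that the sole stimulus should engage many pathways strongly. Sterile-filtered Staphylococcus aureus-conditioned medium typically does this better for COX and 5-, 12- and 15-LOX, though the advice excludes platelet-activating factor. Incubate cells with a single batch at 1% v/v in PBS plus 1 mM calcium chloride for 3 hours at 37 °C. Use uninoculated broth as vehicle, and stop supernatants in cold methanol with deuterated standards before extraction.

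The longer incubation may explain some of the gain, and laboratories' results conflict. Therefore test each class using induction = (stimulated amount/protein) ÷ (vehicle amount/protein). If this approaches one, or viability falls, vary the dose and duration.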